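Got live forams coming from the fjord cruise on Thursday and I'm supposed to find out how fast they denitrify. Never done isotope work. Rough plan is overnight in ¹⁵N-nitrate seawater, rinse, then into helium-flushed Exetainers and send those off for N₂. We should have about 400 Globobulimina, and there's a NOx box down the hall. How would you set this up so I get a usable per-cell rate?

Your plan will work if you also measure how well the cells are labelled. Globobulimina can store weeks' worth of nitrate, so after one night most of it may still be ¹⁴N, and assuming full labelling would badly underestimate the rate.

Keep everything dark and at fjord temperature. Pick cytoplasm-filled cells that move or gather sediment, brush them clean and photograph them for size. Load overnight in low-oxygen seawater with about 100 µM 98% ¹⁵N-nitrate, then rinse three times in sterile, nitrate-free artificial seawater.

Put 20 cells into each of fifteen 3 or 6 mL Exetainers with 1 to 2 mL of that seawater, degassed, and flush with helium. Use new caps, ideally stored under helium. Kill triplicates at 0, 6, 12, 24 and 48 hours with 50 µL of 50% zinc chloride, and store them upside down. Include cell-free vials of final rinse as blanks.

Freeze the remaining cells at time zero. Extract 30 individually for the NOx box, provided it has a vanadium(III) reduction vessel for liquids, and send three pools of 20 for nitrate ¹⁵N fraction, F, warning the lab that they are enriched.

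Ask for excess ²⁹N₂ and ³⁰N₂ per vial. Plot ²⁹N₂ plus twice ³⁰N₂ against time, then divide the initial slope by F and cell number to get N per cell. Expect tens to hundreds of pmol daily. As a cross-check, F should equal 2R/(1 + 2R), where R is excess ³⁰N₂ over excess ²⁹N₂.

Ring the isotope lab before Thursday to confirm vial size and whether they can resolve about 0.1 nmol of excess ²⁹N₂. If not, use fewer vials with more cells. If you can borrow an N₂O microsensor, acetylene inhibition with a few cells in a microchamber needs no label, and is the better choice if the catch is poor.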